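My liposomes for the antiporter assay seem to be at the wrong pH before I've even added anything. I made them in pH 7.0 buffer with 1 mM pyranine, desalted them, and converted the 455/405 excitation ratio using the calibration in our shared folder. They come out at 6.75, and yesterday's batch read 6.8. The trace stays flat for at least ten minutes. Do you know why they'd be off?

My best bet is that the liposomes are at pH 7.0 and the shared calibration doesn't fit them. Pyranine's apparent pKa depends on salt and membrane surroundings, and the ratio depends on the lamp and slits, which together can easily account for 0.2 units.

To check, add nigericin and valinomycin, about 1 µM each, to an aliquot in potassium-containing pH 7.0 buffer, or use gramicidin if your buffer is sodium based. If the ratio stays put, the calibration is off. Make your own by stepping that sample from pH 6 to 8, reading the pH with an electrode at each step and using your assay settings. Subtract a dye-free liposome blank, since background at 405 nm makes the pH read low.

If the reading instead climbs to 7.0, the inside really was acidic, and a flat trace doesn't rule that out in tight vesicles. Look for a mismatch between the inside and outside buffers, particularly ammonium inside or acetate outside, and match them unless your assay needs that gradient.

Also measure the buffer itself at the assay temperature. Tris adjusted at room temperature drops about 0.3 to 0.4 units at 37 °C, and HEPES about 0.2. Rinse the cuvette well with ethanol afterward, because ionophore carryover will collapse the gradients in your antiporter runs.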